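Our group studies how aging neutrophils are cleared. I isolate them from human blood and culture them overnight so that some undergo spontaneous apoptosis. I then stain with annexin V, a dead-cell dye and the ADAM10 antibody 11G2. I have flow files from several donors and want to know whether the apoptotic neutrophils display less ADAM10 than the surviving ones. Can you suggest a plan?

Those files show only 11G2 epitope accessibility. This clone can barely stain apoptotic T cells even as their ADAM10-dependent shedding rises, probably because exposed phosphatidylserine tucks the epitope against the membrane. Whether neutrophils behave likewise needs checking.

Sort intact cells by annexin V staining, surface-biotinylate equal numbers on ice, and compare streptavidin-captured mature ADAM10 on denaturing immunoblots. Include an unbiotinylated sample and probe a cytosolic protein to detect leakage. Calculate background-corrected apoptotic-to-live ratios for both methods. Similar reductions support less surface protein, whereas a much deeper fall with 11G2 supports masking.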